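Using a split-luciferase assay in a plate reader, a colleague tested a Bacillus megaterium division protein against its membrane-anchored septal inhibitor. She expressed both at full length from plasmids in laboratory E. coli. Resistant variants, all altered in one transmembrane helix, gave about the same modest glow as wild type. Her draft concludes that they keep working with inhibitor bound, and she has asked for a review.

The draft may credit the variants with tolerating an inhibitor that never reaches them. Overexpressed full-length partners can give a signal even when native recruitment fails. She should image fluorescent inhibitor with a separate ring marker in native-locus mutants, checking that the fusion is intact and equally abundant. She should then repeat the luminescence assay using only a stable inhibitor segment that localizes by itself, if one exists. Rings lacking inhibitor and a weaker segment signal would support impaired recruitment. If recruitment persists, tolerance is worth pursuing.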